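If you tested chemicals on earthworms, you would naturally assume that two soils at half their water holding capacity were equally moist. But that rule was made for artificial soil. Natural soils lock more water into fine pores, so the same percentage can leave the worms short.

Immunologists have a comparable problem. They expect antibodies delivered to macaques by gene therapy to be rejected, because HIV antibodies often are. Yet a part-mouse antibody can work for months. The evidence is slim, but heavy mutation possibly makes the HIV examples unrepresentative. Each field has mistaken the habits of one class for a general law.

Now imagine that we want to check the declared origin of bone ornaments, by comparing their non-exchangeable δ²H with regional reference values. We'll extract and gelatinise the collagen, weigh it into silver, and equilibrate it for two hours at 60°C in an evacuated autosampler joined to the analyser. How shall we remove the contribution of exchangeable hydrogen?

You could look up a percentage, but ask which class it describes. The usual 17–25% comes mainly from offline equilibration. That is our artificial soil, our HIV antibody, and its peculiarity may be that samples pick up water again before analysis. Carry the number over and we risk subtracting too much. If we assume 20% when 6% exchanged, collagen near 0‰ treated with −250‰ water comes out about 44‰ too high. We might challenge an honest label.

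And about 6%, roughly 5–10%, is what this online treatment tends to give. You won't get there by halving the old range for mild conditions. Other laboratories have had mixed results, so measure it for every ornament. Take two aliquots of 0.3–0.4 mg, use waters 1050‰ apart, and look for a separation around 60–65‰. Correct each sample with the fraction its own pair gives. Then, before using those regional references, find out how they were equilibrated and whether their fractions were measured or assumed.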